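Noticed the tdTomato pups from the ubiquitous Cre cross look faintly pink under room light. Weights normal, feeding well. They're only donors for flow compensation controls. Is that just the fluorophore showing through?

Yes, that's almost certainly the tdTomato. With ubiquitous recombination, a strong reporter such as Ai9 or Ai14 makes enough protein to tint the skin pink or red in ordinary light. It's most obvious before the fur comes in and often stays visible on the ears, paws and tail. With normal weights and feeding, there's nothing to fix.

The color is handy for picking donors, and you can confirm it in seconds with green excitation light and a red filter, using a negative littermate for comparison.

For compensation, the main thing to watch is brightness. These cells can run off scale, so check them before settling on detector voltages. The control needs to be within the linear range and at least as bright as your experimental samples. Since nearly every cell will be positive, use the same tissue from a reporter-negative mouse as your negative, either mixed in or as a separate tube. If you fix your samples, fix the controls the same way, and leave antibodies and viability dye out of the tdTomato tube.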